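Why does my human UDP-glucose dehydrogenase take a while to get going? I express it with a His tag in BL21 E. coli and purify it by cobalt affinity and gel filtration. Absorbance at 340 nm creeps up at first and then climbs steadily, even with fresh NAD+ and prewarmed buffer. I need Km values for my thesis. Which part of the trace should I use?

Wash your next batch on the column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak is gone, then elute and dialyze. This removes UDP-4-keto-xylose, an E. coli metabolite that stays bound through ordinary washes, dialysis and gel filtration. It causes your slow start and inflates Km even if you fit the later slope. Confirm removal by boiling concentrated, imidazole-free protein for one minute and centrifuging. The supernatant should have essentially no 262 nm peak, and unboiled enzyme should now start without delay.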